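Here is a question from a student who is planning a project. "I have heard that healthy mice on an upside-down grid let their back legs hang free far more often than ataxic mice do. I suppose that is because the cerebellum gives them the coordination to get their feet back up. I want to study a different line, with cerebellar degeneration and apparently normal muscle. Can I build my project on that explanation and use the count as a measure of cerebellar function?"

You can use the observation as a starting point, but your explanation goes beyond it. At 16 weeks, heterozygous controls release their hindlimbs roughly twenty times as often as woozy mice, with the sexes pooled. The mutants pause more, yet both groups hang for most of two minutes. A stopwatch misses the impairment, and calling releases errors puts the healthy mice last.

Why do healthy mice let go? Better motor ability is the likely reason, although exploration may contribute. And woozy mice also have a muscle disorder, so cerebellum, muscle or both could be responsible.

Your line therefore needs a check. Film trials to 120 seconds, and have someone blind to genotype score latency, immobility and occasions when the hindpaws leave while the forepaws hold. Then calculate Spearman correlations with beam-walking missteps within each genotype. Fewer missteps with more releases, and more missteps with more immobility, would support reading releases as good and pauses as bad. Opposite trends would argue against it.

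So plan on releases as a provisional measure of motor function, and do not call them a cerebellar readout.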